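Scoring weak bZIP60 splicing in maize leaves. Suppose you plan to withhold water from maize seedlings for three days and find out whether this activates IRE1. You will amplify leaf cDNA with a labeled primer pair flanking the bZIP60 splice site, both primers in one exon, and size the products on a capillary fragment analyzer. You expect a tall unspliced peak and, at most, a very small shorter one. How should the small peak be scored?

Do not score it until you know what the assay gives without splicing. In Arabidopsis bZIP60, this kind of assay yields a faint spliced-size peak even from genomic DNA and IRE1 double mutants. Whether maize does the same is not established, but the controls are cheap, and counting the whole peak could credit your leaves with activity that is only background.

1. Prepare fresh maize genomic DNA. Adjust it to supply as much unspliced template as your cDNA does, for example by comparing unspliced peaks in dilutions that do not saturate.
2. Amplify several replicates of it alongside the samples, with a no-template reaction and cDNA from DTT-treated tissue as a positive control. Use identical PCR conditions and one capillary run.
3. Read the no-template trace first. If it has a peak at the spliced position, clean up and repeat.
4. Measure the area at that position in each genomic DNA replicate. Set a detection threshold, such as the mean plus three standard deviations. This is the step that most affects your answer.
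5. Compare each sample's uncorrected area with the threshold. For samples above it, subtract the genomic DNA mean, provided the replicates are stable. A sample with no peak needs no correction if the positive control worked.
6. If cDNA from plants lacking IRE1 is available, include it. Subtraction assumes equal background in genomic DNA and cDNA, so this sample should correct to about zero.
7. Expect the tall unspliced peak to saturate. Give a percentage only if template dilutions show that both peaks are linear.

Record leaves below the threshold as "not detected above background." Conclude that water shortage induces splicing only if the dry leaves clear the threshold from their own run and exceed the watered leaves.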